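To date a species' spread, geneticists fit a curve to the numbers of DNA differences between individuals. The customary curve has room for just one expansion. When the data contain two humps, it settles on the dominant one, often passes its quality test, and can assign wildly different dates to places with a common past.

Brain imagers face a related choice when they tell software how many networks to find in a scan. Ask for few, and the connections come out crowded and inconsistent from person to person. Separate signals are probably being merged, creating links that aren't there.

The shared danger is that a decision made before fitting can come back looking like a discovery.

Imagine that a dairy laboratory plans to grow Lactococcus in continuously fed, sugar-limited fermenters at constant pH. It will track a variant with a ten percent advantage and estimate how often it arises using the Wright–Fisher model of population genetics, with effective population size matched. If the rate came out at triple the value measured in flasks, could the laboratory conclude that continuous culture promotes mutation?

Here too the form of the history is decided beforehand, leaving the estimates to soak up any mismatch. Wright–Fisher replaces whole generations at once, and ignores both food supply and the culture's first hours. Those rules stand where the single expansion and the network count stood. The mutation rate, like the dates and links, is free to shift, so the fermenter could be blamed for something the model did.

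A tripling would not establish the claim. For similarly favoured yeast variants in continuous culture, this model gets the advantage right but makes the rate three to five times too large. The bacterial factor needs its own measurement. The laboratory should simulate growth, sugar use and washout from inoculation with known mutation rates, and see what Wright–Fisher makes of them. It should then divide its real estimate by any inflation found before comparing fermenters with flasks.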